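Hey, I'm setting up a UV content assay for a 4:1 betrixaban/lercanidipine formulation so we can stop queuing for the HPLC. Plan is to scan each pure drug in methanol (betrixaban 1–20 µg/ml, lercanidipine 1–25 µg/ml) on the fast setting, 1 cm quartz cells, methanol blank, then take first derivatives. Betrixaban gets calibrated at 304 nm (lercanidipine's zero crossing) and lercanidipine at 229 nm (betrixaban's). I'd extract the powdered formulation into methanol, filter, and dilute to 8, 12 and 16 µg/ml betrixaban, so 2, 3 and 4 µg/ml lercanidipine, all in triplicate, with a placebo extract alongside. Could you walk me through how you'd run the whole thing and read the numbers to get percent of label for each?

Derivative spectra add, and each scales with concentration, so a drug with zero slope at a wavelength contributes nothing there, even in fourfold excess. Betrixaban would leak into the lercanidipine reading only if its crossing were misplaced or wandered between scans. Your pure standards already cover that: they go beyond the 16 µg/ml in your samples, and overlaying them pinpoints the crossing.

Run standards and samples with identical scan speed, data interval and smoothing. Fit signed derivative amplitude against concentration at 304 nm for betrixaban and 229 nm for lercanidipine. Sonicate a weighed portion of powder in methanol, make to volume, filter, discard the first few millilitres and dilute, keeping lercanidipine away from light. The placebo, treated identically, should read essentially zero at both wavelengths.

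For each drug, concentration is (amplitude − intercept)/slope, and percent of label is 100 × found/nominal. For example, 11.9 and 3.03 µg/ml at the middle level give 99.2% betrixaban and 101.0% lercanidipine. Report each drug's mean and RSD across the three levels.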